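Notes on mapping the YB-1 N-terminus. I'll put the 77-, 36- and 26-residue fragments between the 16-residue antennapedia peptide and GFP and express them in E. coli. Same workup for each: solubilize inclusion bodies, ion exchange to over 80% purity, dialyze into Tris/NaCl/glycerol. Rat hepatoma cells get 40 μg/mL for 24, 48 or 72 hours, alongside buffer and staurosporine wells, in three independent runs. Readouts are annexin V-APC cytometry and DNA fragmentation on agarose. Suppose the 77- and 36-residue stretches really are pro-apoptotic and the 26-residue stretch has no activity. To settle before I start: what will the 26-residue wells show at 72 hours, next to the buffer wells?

Annexin V reports accessible phosphatidylserine, and the gel reports cleaved DNA. Neither identifies the cause of death, so with an inactive insert, any excess over buffer would have to come from the carrier or the preparation.

The carrier could damage membranes at a high enough dose. However, 40 μg/mL of a roughly 32 kDa fusion is only about 1.2 μM, whereas antennapedia peptide toxicity generally requires tens of micromolar. GFP is well tolerated at this level, and its fluorescence contributes essentially nothing to the red-excited APC channel.

The preparation could also supply up to about 8 μg/mL of bacterial protein, plus some endotoxin. To matter, these would have to kill an appreciable share of the culture. Hepatoma cells generally tolerate endotoxin unless sensitized, for example by blocked transcription, and there are no macrophages to amplify the response. Dialysis removes the denaturant, and residual bacterial DNA would not form a nucleosomal ladder. Substantial killing is therefore unlikely. Crowding and medium depletion will cause some death by day three, but equally in the buffer wells.

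At 72 hours, the 26-residue wells should look essentially like the buffer wells, with a similar low annexin-positive fraction and mostly high-molecular-weight DNA showing little or no laddering. The 77- and 36-residue wells should show more apoptosis, as should staurosporine, although those cells may be largely disintegrated by then.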